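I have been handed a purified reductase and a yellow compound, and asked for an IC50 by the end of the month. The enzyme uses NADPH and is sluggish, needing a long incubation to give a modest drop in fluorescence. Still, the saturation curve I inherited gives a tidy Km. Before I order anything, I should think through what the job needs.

That Km tells me little about inhibited rates. Low substrate and inhibitor will flatten an already shallow slope, and a yellow compound may dim NADPH. My enzyme-free blanks could fade faster than my reactions, leaving negative rates. Could I recalibrate NADPH at every dose? No, rescaling leaves a negative number negative.

I will stop all reactions after one interval within the linear phase, quantify product by chromatography and mass spectrometry, and fit percent of uninhibited activity against dose. Evidence for this failure is narrow, so I will record fluorescence from those wells too and compare.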